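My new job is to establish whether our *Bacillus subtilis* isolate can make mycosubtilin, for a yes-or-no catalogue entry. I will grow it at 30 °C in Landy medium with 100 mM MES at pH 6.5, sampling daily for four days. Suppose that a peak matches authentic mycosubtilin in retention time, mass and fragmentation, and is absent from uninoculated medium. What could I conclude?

One additive is very concentrated and never varied. Such ingredients can drag on a process, because small effects grow with dose. Indeed, this much MES can leave mycosubtilin titres some sixfold below those in MOPS. If I were judging productivity, I could underrate the isolate, and would choose MOPS alone despite its extra drift.

To mislead me, though, suppression needs a conclusion that rests on an amount or an absence. Mine would rest on an identified molecule being present. Making less of a compound cannot counterfeit its fragmentation pattern, and the blank excludes the medium as its source. I will run the protocol as written and, if that peak appears, list the isolate as a producer.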